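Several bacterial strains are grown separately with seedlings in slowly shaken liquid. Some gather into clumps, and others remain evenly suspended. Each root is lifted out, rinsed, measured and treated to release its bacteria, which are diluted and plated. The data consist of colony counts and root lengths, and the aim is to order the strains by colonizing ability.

Let a root carry N viable cells per millimeter. Rinsing leaves a fraction r, and each remaining cell yields, on average, d colony-forming units (CFU). Then:

Observed CFU/mm = N × r × d.

Counts reliably rank N only if r × d is similar across strains. Breaking up clumps raises d, but cannot restore discarded cells. Aggregating strains may lose most of their thick biofilm during rinsing, so a large N can hide behind a small r. Washing until clumps vanish shrinks r further.

It follows that rinsing should be minimal and uniform, such as two slow dips. Photographs taken before and afterward expose large losses, although they supply no numerical correction.

Because r remains unknown, a second measurement is needed. Incubate an intact colonized seedling beside a sterile one in fresh, gently shaken medium for 48 hours, then rinse and plate the recipient. Detachable cells can now contribute by founding new biofilm.

Rank mean log CFU/mm for each assay, favoring transfer when the orders differ and visible losses are heavy. Transfer does not estimate N itself, since it combines donor load, dispersal, attachment, growth and another rinse.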